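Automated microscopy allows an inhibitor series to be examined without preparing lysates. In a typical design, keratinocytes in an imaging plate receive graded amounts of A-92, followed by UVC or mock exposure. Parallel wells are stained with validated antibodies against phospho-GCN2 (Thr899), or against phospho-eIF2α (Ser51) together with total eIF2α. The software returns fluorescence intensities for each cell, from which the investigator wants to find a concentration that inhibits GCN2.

Although the Thr899 stain seems the most direct guide, the dose should come from the eIF2α channels. A-92 can prevent substrate phosphorylation at concentrations that barely dim the autophosphorylation signal, whichever instrument records it. An investigator who insists on dark Thr899 wells may declare the compound inactive or reach concentrations that induce the stress response. The useful and excessive doses may be only a few doublings apart.

Subtract background, divide phospho-eIF2α by total eIF2α in each cell, and call the well median R. The surviving share of the response is (R for UVC with drug − R for mock with vehicle) / (R for UVC with vehicle − R for mock with vehicle). The right concentration is the lowest at which this share approaches zero while mock-exposed, drug-treated wells stay at or below baseline. Bright Thr899 staining does not disqualify it.

This separation of the two signals has not appeared in every laboratory. Test it in the cells at hand, and include GCN2 knockdown wells, which should show comparable suppression of induced phospho-eIF2α.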